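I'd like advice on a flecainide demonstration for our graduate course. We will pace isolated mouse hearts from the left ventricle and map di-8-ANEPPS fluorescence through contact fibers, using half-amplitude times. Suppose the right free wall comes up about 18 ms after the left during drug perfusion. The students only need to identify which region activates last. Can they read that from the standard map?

Your 18 ms separation is what decides this. Half-amplitude timing can mislead when a right ventricular delay of about 1–3 ms coincides with upstrokes that rise quickly and then slowly. The error at such sites averages about 2 ms, far too little to account for your gap, whatever produces the slow phase. Optical maps still give the right broad activation pattern.

Have the students generate the usual half-amplitude map, follow the wave outward from the pacing site and identify the right free wall as the later region.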